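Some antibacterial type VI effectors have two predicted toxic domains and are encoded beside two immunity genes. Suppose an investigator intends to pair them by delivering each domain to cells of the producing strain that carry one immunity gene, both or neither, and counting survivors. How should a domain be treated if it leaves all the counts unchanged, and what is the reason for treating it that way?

Such a domain needs further testing, because a functional domain can spare kin lacking its immunity gene. This is established for an Aeromonas effector, but its frequency and cause are unknown. Kin might resist, perhaps through different peptidoglycan, or might receive less toxin.

Confirm secretion and express the domain in a second species, in the periplasm for cell-wall enzymes. If it does no harm, check expression and withhold judgement. If it is toxic, repeat the pairing in that species with stronger induction, using an attacker stripped of other antibacterial effectors that would mask it.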